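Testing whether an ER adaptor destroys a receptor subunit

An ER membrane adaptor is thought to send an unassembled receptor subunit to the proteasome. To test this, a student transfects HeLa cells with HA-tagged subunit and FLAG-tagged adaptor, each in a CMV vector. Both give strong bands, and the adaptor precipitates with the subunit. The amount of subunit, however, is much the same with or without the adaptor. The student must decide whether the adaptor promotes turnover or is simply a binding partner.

These data cannot yet decide the matter. An adaptor only delivers its substrate, while ubiquitination and extraction from the membrane depend on factors the cell supplies. CMV can drive so much substrate production that most of it survives despite being bound, probably because those factors are saturated. More adaptor cannot replace them, so settle the substrate level first.

1. Move the subunit to a weaker promoter, such as spleen focus-forming virus (SFFV) U3, and check its expression. Leave the adaptor under CMV. Diluting the old plasmid may help, but individual cells can remain overloaded.

2. Try 50 to 500 ng of subunit plasmid per well of a six-well plate, keeping total DNA constant with empty vector. Choose the lowest dose you can quantify reliably.

3. Only then titrate the adaptor. A large excess can destroy proteins it would normally spare.

4. Express an unrelated HA-tagged protein from the same vector as the subunit. Calculate fraction remaining = (subunit with adaptor / subunit without) / (control with adaptor / control without).

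5. Compare this fraction across subunit doses. If it falls as the dose falls, the higher expression was hiding degradation. Work where it levels off, and include a known sensitive substrate before declaring the subunit resistant.

6. Confirm turnover by pulse-chase. Surface staining is no substitute, because a surface pool can persist while much newly made protein is destroyed.

Save the CMV subunit construct for co-immunoprecipitation, where surviving complexes are useful, but read that experiment as evidence of binding only.

Support for the promoter change is qualitative and limited to one effector and substrate family in HeLa cells. Saturation is an inference, and the doses are starting points. Some CMV-driven substrates are degraded well, so any design that passes step 5 can stay.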